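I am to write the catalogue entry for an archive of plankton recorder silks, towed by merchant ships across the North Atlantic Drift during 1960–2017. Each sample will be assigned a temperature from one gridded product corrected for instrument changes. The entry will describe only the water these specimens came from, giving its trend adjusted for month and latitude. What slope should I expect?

Changing thermometers would be most people's worry, but the product already corrects for those.

What catches my eye is that the observation points can wander. Coverage creeping along a gradient adds a trend of its own, which misleads when the samples are made to speak for a whole region. In the Drift, recorder locations cool while the province warms, probably because routes shift.

My entry, though, speaks only for the specimens. If later ones came from colder water, that is a true part of their history, whatever took the ships there. I expect a flat or negative slope. I will match each sample to its cell and month, fit month, centred latitude and year, and report that slope with its interval.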